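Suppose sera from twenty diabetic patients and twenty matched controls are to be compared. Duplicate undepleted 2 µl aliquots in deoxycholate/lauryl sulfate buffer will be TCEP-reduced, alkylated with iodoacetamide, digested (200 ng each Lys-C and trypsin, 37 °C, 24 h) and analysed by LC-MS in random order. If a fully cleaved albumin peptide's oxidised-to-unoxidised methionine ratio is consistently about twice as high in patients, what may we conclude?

I'll picture one albumin molecule. It circulates for weeks, and if its methionine is oxidised, the mark largely stays, because the repair enzymes are mainly inside cells. In the tube, detergent unfolds it, TCEP opens its disulfides and iodoacetamide caps its cysteines. None of this appreciably removes the sulfoxide.

It then waits for a protease. Two microlitres of serum contain roughly 140 µg of protein, so each enzyme is at only about 1:700, and even after 24 hours my molecule might remain in a longer, uncounted fragment. Does that bias the ratio? If oxidised and unoxidised molecules are released equally, the yield cancels. If sulfoxide slows a nearby cleavage, the ratio shifts, but by a similar factor in both groups. To invent a doubling, the relative recovery of the two forms would have to differ twofold between patients and controls, despite similar protein loads and identical treatment. Glycation could block a flanking lysine more often in patients, but it generally affects a small fraction at any one site and removes both forms. I can't reasonably get twofold from that.

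During the warm digestion and the autosampler wait, my now exposed methionine could also become oxidised. But molecules from both groups experience the same buffer and timing, with run order randomised, and the serum's own constituents are diluted. A shared addition would tend to narrow the fold difference. Most molecules should reach the detector in the oxidation state they had in the donor.

I would conclude that the patients' circulating albumin really carries more sulfoxide at this methionine, with about twice the oxidised-to-unoxidised ratio, assuming comparable collection and storage. This is consistent with greater cumulative oxidative exposure in diabetes, although albumin turnover can contribute. It does not establish absolute occupancy, causation or a doubling across all serum proteins.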